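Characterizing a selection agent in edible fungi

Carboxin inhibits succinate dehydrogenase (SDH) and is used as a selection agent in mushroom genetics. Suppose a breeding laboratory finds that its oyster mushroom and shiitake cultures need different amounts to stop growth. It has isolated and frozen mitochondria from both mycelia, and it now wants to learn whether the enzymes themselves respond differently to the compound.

Carboxin acts at the quinone site, so its potency is best measured with the membrane's natural quinone supply. Standard dye assays include a soluble quinone that competes with it and may exaggerate or conceal a species difference.

Bring both preparations to a common uninhibited SDH activity, since unequal activity alone can move an IC50. Suspend them in 20 mM phosphate (pH 7.6) with 0.1 mM EDTA, 1 mM cyanide, 3 µM rotenone and 10 mM succinate. Add neither quinone nor antimycin. After preincubation, introduce graded carboxin in a constant volume of DMSO, incubate again, and start with 40 µM oxidized cytochrome c. The malonate-sensitive rise at 550 nm is succinate:cytochrome c reductase activity. Fit the fraction of vehicle activity to 1/(1 + ([I]/IC50)^h), where h is the slope.

A block at complex III would also slow this reaction. Therefore titrate glycerol-3-phosphate:cytochrome c reductase too, using 20 mM substrate, after confirming that each fungus gives a measurable rate. This pathway uses the same native quinone while avoiding SDH, so a much larger IC50 places carboxin's action at SDH. Growth also reflects uptake and metabolism.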